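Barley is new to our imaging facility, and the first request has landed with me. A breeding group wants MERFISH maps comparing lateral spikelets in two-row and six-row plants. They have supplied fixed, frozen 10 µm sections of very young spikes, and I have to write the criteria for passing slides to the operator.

I will leave transparency off the checklist. Young wheat spikes yield good data without it, probably because their walls simply outlast clearing. Barley may match, but I need a pilot to confirm that markers decode where expected.

I will compare DAPI-channel autofluorescence at matched settings around a 3–8 hour photobleach in 70% ethanol, then hybridize and embed. One day of proteinase K at 47 °C precedes 1–4 days in enzyme-free clearing buffer at 37 °C. High run-day background earns 3 more bleaching hours. Slides pass when background has dropped and DAPI/PolyT staining shows distinct nuclei.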